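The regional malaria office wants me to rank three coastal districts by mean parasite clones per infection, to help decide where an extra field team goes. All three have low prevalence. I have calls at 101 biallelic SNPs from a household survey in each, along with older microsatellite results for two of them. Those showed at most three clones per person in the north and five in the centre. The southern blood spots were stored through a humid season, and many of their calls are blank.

The ranking depends on the clone estimates, which I will get from THE REAL McCOIL's categorical method. Giving every district maxCOI = 20 sounds fair, but at low transmission a generous cap can let single-clone samples with no heterozygous calls receive estimates in the teens. Most runs escape this, but samples with many missing or minor-allele calls are vulnerable. The south could come first simply because its spots got damp.

1. I will use one rule everywhere: the cap is the highest count credibly supported by independent local genotyping. That gives three in the north and five in the centre, with the starting value M0 at 2. Lacking southern evidence, I will report that district under caps of 3, 5 and 9.

2. I will count infected, genotyped people. The default requires 20 samples per locus, and 300 participants at 5% prevalence would supply only 15.

3. I will tabulate missing, heterozygous and homozygous minor-allele fractions for every sample, flagging high estimates with few heterozygous calls.

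4. I will compare observed heterozygosity with the mean of 1 − p^m − (1 − p)^m over called loci, for allele frequency p and m unrelated clones. At p = 0.5, even three clones should make three quarters of calls heterozygous.

5. I will rerun all districts with different caps and starting values, following individuals, including those first called single-clone. A homozygous sample that leaps upward is an artifact. If samples at the cap have heterozygosity supporting more clones, I will raise it, because too low a cap hides complex infections.

The benefit of tight caps comes from simulations where the true maximum was known, and my microsatellites give me less certainty than that. I will therefore show the ranking under each reasonable cap. If the order changes, I will tell the office that these data cannot settle it.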